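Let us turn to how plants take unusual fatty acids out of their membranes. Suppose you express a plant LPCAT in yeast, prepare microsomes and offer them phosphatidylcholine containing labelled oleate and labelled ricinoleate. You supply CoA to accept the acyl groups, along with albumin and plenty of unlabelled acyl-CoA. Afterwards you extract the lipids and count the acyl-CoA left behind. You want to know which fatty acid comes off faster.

You might well pick the wrong winner, because those membranes also destroy your product. They hydrolyse ricinoleoyl-CoA about five times as fast as oleoyl-CoA. Albumin guards oleoyl-CoA but hardly helps the other, and your unlabelled trap cannot save it. So where is the ricinoleate? Nearly all of it is in the chloroform, as free acid. For each fatty acid, add the free acid to the acyl-CoA from the water and protein, then subtract the empty-vector background. Finally, mop up CoA with excess DTNB in another tube. That stops this route, while a phospholipase would carry on.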